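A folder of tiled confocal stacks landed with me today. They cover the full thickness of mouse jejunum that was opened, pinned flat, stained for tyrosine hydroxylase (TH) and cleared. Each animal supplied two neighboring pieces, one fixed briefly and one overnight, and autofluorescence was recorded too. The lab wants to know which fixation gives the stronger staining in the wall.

Matching boxes in each pair would be quick, but these pieces were handled separately. Either could have lost its outer muscle, and the myenteric plexus with it. Bare submucosa makes a convincing outer surface at the bench and is easily overlooked in optical sections, whatever the microscope. I could blame fixation for a missing layer of nerves.

So I'll code the filenames and first render each whole piece as 3D surfaces from autofluorescence and TH. Tilting the model should reveal ledges where muscle stops, and I can settle doubtful spots in the sections. Only areas with both the myenteric and submucosal plexuses complete qualify. A piece without any such area is out, while faint staining within intact layers stays in.

Next I'll follow nerve bundles in from the old mesenteric attachment and remove them by their path. They are bright enough to inflate the mean, and outlining with TH switched off can leave them attached. After dropping the mucosa, I'll sum the original TH inside the mask and divide by its volume.

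I don't know how large these errors are, so I'll calculate the paired differences from untrimmed masks as well.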